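If you make an experiment comfortable enough, you can make a real effect disappear. Take the fungus Cryptococcus and a drug that stops it making unsaturated fatty acids. In ordinary air, the drug seems to do nothing. Supply the carbon dioxide found in our tissues and it inhibits growth, possibly because the fungal membrane has changed.

Or take an antisense drug that damages mouse liver. Liver cancer cells in glucose largely shrug it off. Feed them galactose, so that they must use their mitochondria, and they die, probably because mitochondrial injury now matters. The chemistry differs, but each standard test lacks the pressure that exposes a vulnerability.

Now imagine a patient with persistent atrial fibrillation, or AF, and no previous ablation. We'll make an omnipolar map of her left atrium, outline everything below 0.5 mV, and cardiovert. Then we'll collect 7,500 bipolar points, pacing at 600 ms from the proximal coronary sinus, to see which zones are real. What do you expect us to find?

Ask what pressure we've lifted between the two measurements, because any vulnerability tied to it will slip out of view. We meant to change her rhythm, but we've also greatly slowed her atrium. That slow pacing is our room air, our glucose. Muscle that can't keep up in AF now has time to recover, so expect the low-voltage area to shrink, tempting you to blame the first map.

You can't call those lost zones artefacts from a slow reference. No analogy would give you the number, but about nine in ten come back at 250 ms. So map at 600, then at 250, from the same site, with one-to-one capture and an eye on her blood pressure. A zone still low at 600 is fixed. One that returns only at 250 is functional. If it's normal at both, call it unconfirmed.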